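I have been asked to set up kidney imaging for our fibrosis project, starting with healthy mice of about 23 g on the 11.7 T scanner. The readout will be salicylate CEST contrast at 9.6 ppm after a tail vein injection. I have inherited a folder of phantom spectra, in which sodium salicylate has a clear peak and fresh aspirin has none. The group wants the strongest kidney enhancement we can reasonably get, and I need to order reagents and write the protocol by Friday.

Those phantoms contained no esterases, and a mouse has plenty. Aspirin lacks the exchangeable phenolic proton, but blood and liver uncover it within minutes. With activation that quick, delivery may decide the signal, so I cannot treat injected salicylate as the ceiling. Aspirin DL-lysine can give kidney contrast that rises faster and reaches roughly three times the height. I will order both and compare them in animals.

1. I will freshly dissolve aspirin DL-lysine in sterile water at 300 mM, about 98 mg/mL, and prepare equimolar sodium salicylate. A 100 µL bolus carries roughly 240 mg/kg of aspirin, so I must first confirm tolerability.
2. Before injecting, I will collect a B0 map, unsaturated M0 references and baseline images at ±9.6 ppm, with 6 µT saturation for 3 seconds and a 10-second repetition time.
3. I will give 100 µL intravenously and alternate offsets for 60–70 minutes. Both agents should peak at 30–40 minutes, and a scan lasting only a few minutes would hide their difference.
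4. From the saturated signal Mz, I will calculate ST = 1 − Mz(+9.6 ppm)/M0 and subtract the mean baseline ST.
5. I will smooth motion fluctuations with a moving average of about 20 images, shortening it if the pilot curves show a distorted rise.
6. I will check that muscle stays near baseline. If I need to exclude slight overlap from 2,5-dihydroxybenzoate at 8.5 ppm, I will send tissue for mass spectrometry.

I should not promise the group a threefold gain, because the evidence is thin and confined to healthy mouse kidneys. Our fibrotic animals will need their own comparison. Aspirin's weaker albumin binding is a plausible but untested explanation, and any claim about mechanism would need T1 correction and a lysine-only control.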